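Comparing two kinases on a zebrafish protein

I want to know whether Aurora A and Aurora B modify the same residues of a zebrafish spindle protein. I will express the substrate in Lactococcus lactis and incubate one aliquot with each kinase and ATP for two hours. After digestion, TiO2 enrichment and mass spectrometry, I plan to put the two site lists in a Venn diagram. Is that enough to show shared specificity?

Best answer: A quick Venn diagram could count sites that neither kinase made as common targets, and sporadically detected ones as specific. For α-synuclein from E. coli, about half the sites seen with PKR also appear, on and off, with ATP alone. Phosphorylation in the host, a stray kinase in the preparation, carryover and incorrect assignments could each account for this, and none leads the field. Outcomes are inconsistent across laboratories, and your protein, host and incubation differ too, so look at your own material before assuming any fraction.

1. From one substrate batch, set up at least three separate ATP-containing reactions for each of three conditions: Aurora A, Aurora B and no kinase. This replication matters most, as a lone control can easily miss a site.
2. Add the same amount of β-casein to each. Keep digestion, enrichment, acquisition and searching identical, and inject a blank and the kinase-free samples first.
3. Record how often each site appears in each condition. If the controls are all clean, assign reproducible sites to the respective kinase preparation.
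4. If they are not, the approach I would try first is to integrate each phosphopeptide's peak in every run, including runs with no identification. Normalise to β-casein and require an increase over controls larger than the replicate scatter. Don't rely on absence, since a site with detection probability p escapes n independent runs with probability (1 − p)^n, about 30% for p = 1/3 and n = 3.
5. Verify decisive sites another way, such as radiolabelling wild-type and alanine-mutant substrate alongside kinase-only reactions. Removing one true site among many may change the total very little. See the controls before investing in mutants.
6. To pursue any control signal, examine no-ATP and phosphatase-treated substrate.

Build your diagram from the sites that pass, and list the others beside it as possible targets.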